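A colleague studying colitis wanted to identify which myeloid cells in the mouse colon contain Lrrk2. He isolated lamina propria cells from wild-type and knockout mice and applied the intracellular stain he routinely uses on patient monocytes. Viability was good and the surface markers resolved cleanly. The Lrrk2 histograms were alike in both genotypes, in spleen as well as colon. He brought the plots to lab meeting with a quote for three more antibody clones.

The money would be better spent on different mice. Success with patient cells does not establish sensitivity in mice, because cultured mouse macrophages contain about five times less LRRK2. Scarce protein is the likely reason for the overlap, and new clones may fail for the same reason. His plots do not show that the protein is absent.

He should repeat the work with JAX 012466, a BAC line overexpressing unmutated mouse Lrrk2 from the native promoter, which gives macrophages approximately human amounts. Knockouts belong in every run, with a few nontransgenic littermates added. He should first titrate Alexa Fluor 647-conjugated c41-2 on live CD45-positive, CD11b-positive splenocytes. If only the transgenics separate from knockouts, endogenous protein is below detection. If they also overlap, the staining needs attention.

He can then subtract the knockout median from the transgenic median for each colonic population. The supporting evidence is sparse and comes from other tissues, so a small colon pilot should precede the cohort. The results must be described as overexpression, and native levels should be checked by immunoblotting sorted cells.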